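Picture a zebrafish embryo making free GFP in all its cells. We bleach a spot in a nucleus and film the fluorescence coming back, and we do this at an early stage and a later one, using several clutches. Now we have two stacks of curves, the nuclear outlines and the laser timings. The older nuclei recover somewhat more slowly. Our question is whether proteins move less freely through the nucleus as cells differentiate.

You could fit one diffusion coefficient per stage and stop. But think about who gets bleached. Fast molecules dash through the beam, while slow ones sit there and take the full dose. If just a few percent are slow in older embryos, your fitted D can fall although the fast molecules haven't changed. Does free GFP really have such a pool? Laboratories get different answers, so you must check in your embryos.

Start by building the measured nucleus in the computer, with nothing crossing its edge. Spread a slow fraction f and a fast fraction 1 − f evenly through it. Each follows ∂cᵢ/∂t = Dᵢ∇²cᵢ − k(x,t)cᵢ, where k is the bleaching rate.

Now run the bleach for its true duration, and wait out the true imaging delay. Pretending it was instantaneous also drags D down. Adjust k to match your first post-bleach profile. Add the pools over the measured spot, normalise as you did the movies, and include imaging losses only if you haven't corrected them.

Fit each stage by least squares with f at zero. Then release f and both coefficients, trying several starts around five percent, 50 µm²/s and 1 µm²/s. Keep the tail, because slow recovery may take fifty times longer.

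Here is the step that matters most. Average the residuals over nuclei and look at those first frames. The mismatch may be slight. Only if it is reproducible, and the second pool removes it, do you keep that pool. If the slow coefficient is poorly determined, share it across nuclei and test your conclusions with it fixed at 0.5 and at 1 µm²/s.

Compare fast D and whole-nucleus, pre-bleach f separately, resampling clutches for confidence intervals. If you can, cross-check by correlation spectroscopy, and question your model if bleaching gives a value two to three times lower. And remember that anomalous diffusion or photophysics can resemble a slow pool, so you haven't demonstrated binding.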